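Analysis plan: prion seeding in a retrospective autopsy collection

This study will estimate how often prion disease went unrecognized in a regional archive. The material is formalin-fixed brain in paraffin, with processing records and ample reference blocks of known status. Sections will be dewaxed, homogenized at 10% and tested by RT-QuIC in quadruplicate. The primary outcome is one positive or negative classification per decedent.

**Sectioning.** Each block will be defaced with one new blade and sampled with another. Reactive negatives and questionable specimens will be recut identically and retested, because microtome contamination can persist through repeats while random reactions may disappear.

**Working dilution.** After those recuts, we will select the single dilution that best separates reference positives, weak ones included, from dozens of negatives matched for processing and formic acid treatment. Titration will span 10⁻² to 10⁻⁸ tissue, with 10⁻⁴ (homogenate diluted 1:1,000) as the initial choice. Accepting signal at any dilution could inflate prevalence: at 10⁻² to 10⁻³, the chief hazard in dewaxed brain is reactivity in negatives rather than inhibition. Laboratories vary in this, so settings will be verified on separate known specimens.

**Classification.** Positivity requires at least two rising wells and a mean well maximum exceeding the negative samples' mean by more than five standard deviations, under constant reader settings. One rising well triggers four additional wells, with all eight assessed jointly. Specimens reactive only at 10⁻² or 10⁻³ will be referred for immunohistochemistry.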